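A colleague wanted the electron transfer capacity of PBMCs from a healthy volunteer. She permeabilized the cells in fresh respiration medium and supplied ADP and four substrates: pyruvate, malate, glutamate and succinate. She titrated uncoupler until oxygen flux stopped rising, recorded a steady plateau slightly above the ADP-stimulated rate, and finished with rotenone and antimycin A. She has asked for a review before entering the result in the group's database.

The usual approach is to call the final uncoupled rate maximal, which can underestimate capacity when the fuels include octanoylcarnitine. At 0.5 mM, that compound can lower uncoupled flux in permeabilized human PBMCs or platelets using NADH-linked substrates, so it belongs in a separate, ADP-stimulated run.

Her chamber received only pyruvate, malate, glutamate and succinate as fuels, so this inhibition cannot have occurred. Her reading is sound. She should subtract the antimycin-resistant rate from the uncoupled plateau and enter the difference as electron transfer capacity.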